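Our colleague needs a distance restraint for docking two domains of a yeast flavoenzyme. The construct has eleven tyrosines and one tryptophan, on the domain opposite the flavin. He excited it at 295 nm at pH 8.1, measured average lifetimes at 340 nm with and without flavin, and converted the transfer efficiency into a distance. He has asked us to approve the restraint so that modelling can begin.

The restraint should wait until the donor is identified. Some protein tyrosines ionize around pH 8, and tyrosinate both absorbs at 295 nm and emits at 340-345 nm. His lifetimes may therefore average several sites, producing a distance that belongs to none.

Above all, he should measure a tryptophan-free construct with concentration, pH and settings unchanged. Negligible emission would justify his donor assignment. Appreciable emission calls for a pH titration of its 295 nm absorbance, although that alone cannot prove tyrosinate.

If the construct emits, he should put 7-azatryptophan at the donor site, excite at 310 nm and collect near 380 nm. Unlabelled enzyme must give no band, and labelled enzyme must retain its kinetics. Lifetimes with flavin (τDA) and without it (τD) then give E = 1 − τDA/τD and R = R₀(1/E − 1)^(1/6), using the analogue's own half-transfer distance, R₀.

Because flavin removal can alter structure, he should cross-check against enhanced flavin emission. If anisotropy decay shows an immobilized donor, the usual orientation factor of 2/3 is unsafe, and docking should use a distance range.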